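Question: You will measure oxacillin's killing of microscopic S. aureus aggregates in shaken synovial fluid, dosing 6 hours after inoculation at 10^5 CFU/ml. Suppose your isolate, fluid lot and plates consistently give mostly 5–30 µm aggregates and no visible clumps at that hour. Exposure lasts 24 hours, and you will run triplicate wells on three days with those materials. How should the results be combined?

Model answer: Treatment begins at a set time in a system that is still developing. Pooling could mislead if that time caught different stages, or a stage other than the one claimed.

Aggregates that are microscopic at 6 hours can be visible clumps by about 9. Both occur in joints, and their drug responses may differ. Because laboratories report mixed timings, dosing time must be checked against size locally. Here that condition is already met, and the question concerns only microscopic aggregates. A clump arm would be needed only for a broader claim.

Keep the 6-hour dose. Calculate log reductions from each day's load at dosing, average the triplicates, and report the mean and spread of the three days as killing of 5–30 µm aggregates.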